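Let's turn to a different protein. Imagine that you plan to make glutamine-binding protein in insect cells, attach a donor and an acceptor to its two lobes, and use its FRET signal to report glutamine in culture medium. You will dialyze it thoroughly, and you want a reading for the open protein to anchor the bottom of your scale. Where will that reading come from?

Dialysis alone doesn't prove that it's open. Anap-labeled maltose-binding protein from HEK293T/17 cells can read closed and ignore its sugar despite extensive washing. There, the pocket mutation W340A restores switching. Whether your protein or host shares the problem is unsettled, so start with the same check. Measure FRET with and without saturating glutamine, correct with a donor-only control, and compare the shift with what the two structures predict. If it stays closed, a weakened pocket is the first thing to try, followed by retesting. Anchor your scale only once glutamine shifts the signal in the predicted direction by roughly the predicted amount.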